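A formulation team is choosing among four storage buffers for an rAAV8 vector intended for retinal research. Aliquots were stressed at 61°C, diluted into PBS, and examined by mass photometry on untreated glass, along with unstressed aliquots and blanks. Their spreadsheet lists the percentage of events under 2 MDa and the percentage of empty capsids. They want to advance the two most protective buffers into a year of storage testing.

Intact capsids can generate low-mass counts, apparently by touching the glass too briefly to be measured properly. The observed total is therefore F + B, where F represents real small material and B depends on reversible capsid contact.

Blanks contain no capsids and so omit B. Subtracting an unstressed sample gives ΔF + ΔB, and ΔB can be strongly negative because heat makes VP1/VP2-containing capsids adhere. VP3-only capsids lack this switch and keep looking fragmented. It follows that a buffer that preserves native capsids could rank worst.

To expose B, count arrivals A in the capsid window and departures D in its negative mirror, then calculate U = D/(A + D) for every aliquot. Values near 0.5 mean reversible contact. If counts within 2 MDa on each side of zero follow U, drop that spreadsheet column. Establish F separately, using nuclease for genome-sized peaks and sedimentation velocity for fragments.

Likewise, the empty percentage can climb solely through loss of full capsids, so interpret it only with an internal standard or verified empty-free input. Rank buffers by capsid retention and confirmed damage, checking each separately because carried-over excipients may alter adhesion.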